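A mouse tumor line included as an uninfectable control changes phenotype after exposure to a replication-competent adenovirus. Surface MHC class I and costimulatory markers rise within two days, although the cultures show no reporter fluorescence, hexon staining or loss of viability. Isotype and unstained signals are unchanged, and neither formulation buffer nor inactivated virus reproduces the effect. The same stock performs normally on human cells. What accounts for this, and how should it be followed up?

The likeliest explanation is an abortive infection. Many mouse cells take up human adenovirus and express its early genes but make little late protein or progeny. Hexon, the reporter and viability can therefore all look unchanged while MHC class I and costimulatory markers rise, probably through an innate response to early gene activity or viral nucleic acids. The controls argue against staining artifacts, buffer effects and a defective stock.

First check the reporter's promoter and the inactivation method. A silent late reporter fits well, but even a silent constitutive one does not establish failed entry, because a transgene can stay undetectable while E1A is expressed. Heat destroys entry as well as gene expression, so a heated control leaves open sensing of incoming capsid or DNA. Psoralen/UV-treated virus and an E1-deleted vector at matched particle doses test this better.

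The quickest decisive experiment is RT-qPCR for E1A and a late transcript such as fiber at 6, 24 and 48 hours, using 10, 100 and 1,000 PFU per cell with A549 alongside. Include DNase treatment and no-RT controls, because input genomes will amplify. E1A with little late RNA supports abortive infection, while abundant late RNA without hexon suggests a translational block. Confirm E1A by Western blot against an immediately washed sample. Add E1A staining to count infected cells, since a few could be signaling to their neighbors, and compare genome copies and infectious titers at 72 hours with a washed 4-hour baseline.

E1A marks entry but may not itself cause the response. For the mechanism, measure Ifnb1 and Isg15 transcripts and repeat the flow panel on all live cells with an IFNAR1-blocking antibody at about 10 µg/mL. Loss of the response implicates type I interferon, while persistence points toward NF-κB signaling or other cytokines. If E1A is absent, test an independently purified stock and check for mycoplasma, which inactivation could also have eliminated.

If early expression without progeny is confirmed, describe the line as nonpermissive for productive replication, and use mock and inactivated virus as the negative controls for immune readouts. Its tumors may still respond to the virus in immunocompetent mice, so don't assume it is a negative control in vivo either.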